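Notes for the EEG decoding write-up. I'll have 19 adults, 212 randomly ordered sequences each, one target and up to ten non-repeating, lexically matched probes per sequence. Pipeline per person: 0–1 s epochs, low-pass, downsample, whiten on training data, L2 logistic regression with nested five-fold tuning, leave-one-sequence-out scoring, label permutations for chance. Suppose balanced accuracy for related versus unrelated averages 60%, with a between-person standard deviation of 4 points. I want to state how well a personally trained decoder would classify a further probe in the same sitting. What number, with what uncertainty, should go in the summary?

Let's put a held-out probe beside a further probe from the same sitting and ask what differs. Both share the person, cap placement and task, and neither contributes to whitening or tuning. Could leaving out one sequence still flatter us? Probes sharing a target are held out together, which closes the obvious leak. Neighbouring sequences share slow drift, but to inflate accuracy that drift must predict relatedness, and random ordering gives it little opportunity. Training on 211 sequences instead of 212 is negligibly pessimistic. Another day would bring new differences, but we aren't claiming that.

Next, could something besides relatedness separate the classes? Lexical matching addresses the main word differences, non-repetition avoids repetition effects, and balanced accuracy prevents the commoner class from earning free credit. Permutations check the chance level. Nothing here suggests a bias approaching our ten-point margin.

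Now we size the uncertainty. The standard error is 4 divided by the square root of 19, or about 0.92 points. Multiplying by a t value of 2.10 gives about 1.9 points. That describes the mean, while individuals vary more, with a rough 95% prediction range of 51% to 69% for another person's measured score.

We can write: "Personally trained decoders classified held-out single probes from the same session with a mean balanced accuracy of 60% (95% confidence interval 58% to 62%; between-person standard deviation 4 points; 19 adults; chance 50%)." That is our estimate for a further probe, weighting related and unrelated equally, and it needs no downward correction.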